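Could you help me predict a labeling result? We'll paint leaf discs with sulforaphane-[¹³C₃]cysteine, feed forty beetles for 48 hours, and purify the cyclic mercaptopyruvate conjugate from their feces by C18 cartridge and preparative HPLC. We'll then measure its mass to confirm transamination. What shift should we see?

Your only measurement comes at the end of a long preparation. Unstable species keep changing along the way, leaving you their successors. Purified mutant protein complexes, for instance, can separate and reassemble into normal pairs, which possibly produce activity that gets attributed to the mutant.

Here, purification turns a 4-amino analogue, which retains the cysteine nitrogen, into your conjugate. You should see a three-dalton shift whether or not an aminotransferase was involved.

That result cannot confirm transamination. Inject fresh crude extract and look for the earlier-eluting amino form, 0.984 Da lighter when unlabeled. Switch your label to [¹³C₃,¹⁵N]cysteine, too. The amino form should gain four daltons and the hydroxy form three, so both appear at nominal m/z 299 and need separating by retention time. If the nitrogen stays, try enzymes that oxidize amino groups first.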